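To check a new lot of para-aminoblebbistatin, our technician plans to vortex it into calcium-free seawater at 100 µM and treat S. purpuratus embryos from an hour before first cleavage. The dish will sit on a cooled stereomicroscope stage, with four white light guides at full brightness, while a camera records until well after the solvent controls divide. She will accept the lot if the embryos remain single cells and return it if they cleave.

This test could send back a perfectly good lot. Embryos arrested by this drug start constricting after as little as 5–7 minutes under intense white fiber-optic light, and they can complete cleavage without being washed. The cooled stage is no guarantee against that, since it is unclear whether lamp heat or inactivation of the compound is responsible.

She can keep her dosing procedure, but should protect the treated culture from light and put only a portion under the camera. A matching portion belongs in darkness at the same temperature, and she should check the illuminated water for heating. When the solvent controls have cleaved, she should score both portions at once. Only pronounced furrows or completed divisions indicate escape. Blocked embryos can lengthen and flatten at the equator, typically 20–30 minutes after controls divide, and may pinch in slightly.

Escape in both portions calls for checking concentration, dissolution and timing before blaming the supplier. Escape only under the camera disqualifies that exposure for holding an arrest. If the dark portion stays blocked, she should accept the lot.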